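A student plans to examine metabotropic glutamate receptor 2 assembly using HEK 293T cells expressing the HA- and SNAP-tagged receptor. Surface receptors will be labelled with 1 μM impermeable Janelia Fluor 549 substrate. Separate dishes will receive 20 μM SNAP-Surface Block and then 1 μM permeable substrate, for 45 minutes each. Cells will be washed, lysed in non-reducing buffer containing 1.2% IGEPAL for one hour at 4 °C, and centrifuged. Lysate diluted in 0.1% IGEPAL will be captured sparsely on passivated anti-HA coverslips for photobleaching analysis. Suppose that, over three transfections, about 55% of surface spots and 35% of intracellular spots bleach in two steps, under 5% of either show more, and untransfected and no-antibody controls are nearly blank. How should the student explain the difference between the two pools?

If I follow a surface receptor, it has already passed quality control as a dimer, held by a large extracellular interface and a disulfide. It is labelled, spends a cold hour in detergent without reductant, and is diluted and captured. Could it change partners? That would require breaking both connections, and explaining a twenty-point gap would require this to happen extensively. Cold and dilution also discourage new associations, and the scarcity of spots with three or more steps argues against aggregation. I doubt lysis rewrites the pools.

An intracellular receptor has a different history. It may be newly made in the endoplasmic reticulum and still awaiting a partner when the dye arrives. Could it instead be a poorly labelled dimer? For pure dimers with detection probability p per subunit, the two-step fraction among visible spots is p/(2−p). So 55% implies about 71% detection, and 35% would require a fall to about 52%. That is conceivable, but the fluorophore is the same, and 45 minutes with 1 μM permeable substrate should approach saturation. Surface receptors escaping the block could add singly labelled dimers, but 20 μM should leave very few. A longer, stronger labelling would check the intracellular plateau.

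I would explain the difference as less complete assembly inside the cell. The surface result fits essentially all dimers with imperfect detection, while the intracellular pool most likely mixes dimers with monomers, probably immature subunits. Assuming equal detection, roughly two thirds of visible intracellular spots are dimers and one third are monomers, as recovered in detergent from these overexpressing cells.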